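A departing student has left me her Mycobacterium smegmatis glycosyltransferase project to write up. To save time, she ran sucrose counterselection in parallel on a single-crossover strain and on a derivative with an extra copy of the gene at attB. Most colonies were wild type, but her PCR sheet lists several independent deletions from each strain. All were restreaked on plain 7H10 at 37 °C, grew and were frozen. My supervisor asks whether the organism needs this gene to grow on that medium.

The merodiploid makes me pause over where the deletions came from. When they turn up only in a strain with a spare copy, it is tempting to call the gene essential, although a viable null might simply have failed to arise, lost out to its siblings or died on sucrose. In that situation I would try replacing the integrated copy with an empty vector before concluding anything.

Her sheet, however, lists deletions from both strains. Cells that never had a spare copy came through the procedure and then grew on plain medium. There is no failure of recovery to explain, and a vector swap would only make a mutant that is already in the freezer. I can treat this as an ordinary knockout.

First, I will revive the independent deletions from the strain without the attB copy and purify single colonies.

Second, I will check that they are sucrose resistant and have lost the delivery plasmid's antibiotic marker. This excludes single crossovers that merely inactivated sacB.

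Third, I will confirm the genotype with flanking PCR, internal PCR and a Southern blot. This is the check that matters most, since the conclusion depends on there being no intact copy anywhere, including in a duplication.

Fourth, I will compare the isolates with the parent for colony size on 7H10 at 37 °C and for growth in broth. Agreement among independent isolates would argue against a chance secondary mutation, and I will sequence them if they disagree.

Fifth, if they have a defect, I will put the gene back and see whether it is corrected.

Provided the genotypes hold, I will report the counts and write that the gene is dispensable for growth on 7H10 at 37 °C. Any slow growth will be described as a phenotype, and I will make no claim about conditions we have not tested.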